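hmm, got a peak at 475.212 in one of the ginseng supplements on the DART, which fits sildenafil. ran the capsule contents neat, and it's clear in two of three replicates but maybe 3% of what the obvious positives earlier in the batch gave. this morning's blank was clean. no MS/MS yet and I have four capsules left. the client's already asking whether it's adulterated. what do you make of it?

My best bet is carryover from the earlier positives, so I wouldn't call it adulterated yet. A weak, intermittent peak after strong samples fits that well, especially with neat powders, which the gas blows into the inlet, and this morning's blank says nothing about the source after they ran. It could also be real trace contamination from manufacturing, or unevenly mixed drug. An isomeric analogue or unrelated ion is less likely, but accurate mass alone can't exclude one. Don't read the 3% as a concentration, since neat DART response varies too much.

Run a few blanks now, before cleaning. If 475.212 appears, you have carryover, though the sample still needs retesting. Clean the ceramic tube, inlet area and sampling tools, and get the blanks clear. Then open one fresh capsule away from where you handled the positives, mix the contents, sonicate about 50 mg in 1 mL of methanol for ten minutes, and centrifuge. Run it in triplicate on fresh capillaries with blanks between, alongside an extraction blank. Extract the shell separately, as drugs are sometimes put there. Last, run an aliquot spiked with about 1 µg/mL sildenafil to show you could see a low level in that matrix.

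If the extracts are negative and the spike shows, report it as not detected at that level. If the peak persists with clean blanks, get LC-MS/MS against a standard, matching retention time and the ratios of fragments at m/z 58, 100 and 283, and quantify it. Milligrams per capsule suggest deliberate addition, while micrograms suggest cross-contamination. Either way, test a second capsule, since they can vary, and keep two intact for independent confirmation.

For future neat screens, try about 20 mg in a folded filter-paper cone, clamped shut with its tip on the gas axis, which holds back powder while letting analytes through. It can weaken small peaks, so check it on a known low positive, and still run blanks after strong samples.

For now, I'd tell the client: "The initial screen was inconclusive, and we are retesting before reporting. Please hold the batch in the meantime."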